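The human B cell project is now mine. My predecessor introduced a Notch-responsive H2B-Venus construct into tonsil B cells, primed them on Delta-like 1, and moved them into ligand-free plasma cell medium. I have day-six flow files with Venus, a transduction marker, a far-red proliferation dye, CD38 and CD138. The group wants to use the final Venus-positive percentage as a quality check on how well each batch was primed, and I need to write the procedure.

I first need to know whether this score would penalize batches that differentiate well. In mouse reporter B cells, higher CD138 goes with more Venus-low cells at the same division number. About half of mouse marginal zone cells also start dim despite high Hes1, and those look more inclined to differentiate. That is correlative evidence from one line, so our human construct needs its own validation.

I'll gate transduced cells, hold the dye peak fixed and compare dim percentages across CD138 levels. An upward trend would warn me that the score depends on maturation.

On a new batch, I'll inspect Venus straight after priming and sort bright and dim cells. HES1 and DTX1 measurements will help show whether the dim cells responded, although other pathways affect both genes. I'll then grow the fractions separately and compare background-subtracted fluorescence with F0/2^n, where F0 is the sorted value and n counts divisions. For generations predicted to remain above background, a deficit suggests additional loss and a surplus suggests synthesis.

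Until then, I won't reject any batch for low final Venus.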